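**Checking where a signal belongs**

A bright nanovial seems to prove that the cell inside secretes antibody. Yet these tiny open capture particles share liquid during loading, so antibody from one cell can land on another's particle and make a non-secretor look productive.

A labelled protein subunit can deceive too. Rabeprazole-type probes attach to zinc-bound cysteines by a bond that free thiols can attack, passing the label to a partner subunit. In both cases, the signal survives a move and is credited wrongly.

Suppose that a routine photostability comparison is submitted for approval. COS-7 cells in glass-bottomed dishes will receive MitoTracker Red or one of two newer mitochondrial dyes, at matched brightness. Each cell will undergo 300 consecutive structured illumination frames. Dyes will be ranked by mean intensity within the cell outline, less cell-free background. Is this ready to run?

The mobile signal here is dye, its source is the light-damaged mitochondrion, and the unintended recipient is the endoplasmic reticulum. Since the outline encloses both organelles, escaped dye counts as retained. Cells may even brighten initially, and a leaky dye can win.

Stray antibody can be intercepted and thiols capped, but here the correction lies in the analysis. Approve the plan with these additions:

1. Make an Otsu mitochondrial mask for every frame, confirming that it excludes reticulum.
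2. Measure mitochondrial and whole-cell means on unfiltered data, subtract background, and plot both relative to frame one.
3. Rank by frames to 20% mitochondrial loss and final retention. Check that modest threshold changes preserve the order.
4. Separately report the ratio of outside to inside signal, and frames until mitochondria widen by 25%.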